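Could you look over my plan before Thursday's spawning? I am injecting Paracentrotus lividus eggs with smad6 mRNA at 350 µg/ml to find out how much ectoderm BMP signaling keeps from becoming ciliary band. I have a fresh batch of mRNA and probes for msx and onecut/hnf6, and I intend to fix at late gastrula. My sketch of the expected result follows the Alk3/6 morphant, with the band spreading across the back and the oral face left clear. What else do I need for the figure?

Start by establishing which pathways your dose blocks, because 350 µg/ml will probably block Nodal as well as BMP. The two use related Smad machinery, and Smad6 is selective only at low doses. Nodal represses ciliary band identity ventrally and induces BMP2/4, which represses it dorsally. I would therefore expect onecut/hnf6 throughout the ectoderm, and your sketch would fall short by the whole ventral territory.

1. Plan around the approximate limits for your species. Below about 180 µg/ml, expect msx loss, persistent chordin and dorsal spread of onecut/hnf6. Above about 220 µg/ml, expect to lose chordin and ectodermal foxA too. The interval between is uncertain.

2. Inject a series from your new batch, such as 75, 150, 250 and 350 µg/ml, and keep uninjected siblings. The limits are only about 20 percent apart, so injection volume or mRNA quality could change the outcome.

3. Add a chordin probe and stain for all three markers at every dose. Blocking either pathway removes msx, so you need this direct Nodal target to tell them apart. Use in situ hybridization, since extracts mix territories and would include endodermal foxA.

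4. Fix twice. Score chordin soon after it appears at swimming blastula, and score onecut/hnf6 at gastrula, since it is normally broad earlier.

5. Compare with references. A selective dose should resemble Alk3/6 or BMP2/4 morphants, which keep ventral markers. An excessive dose should resemble Nodal morphants or SB431542-treated embryos. Some dorsal genes persist in the vegetal-most ectoderm either way, so staining there does not mean the injection failed.

For the figure, use a dose that removes msx and preserves chordin. Trust your own series over my numbers, which rest on qualitative staining in this one species, with Nodal inhibition inferred from its targets.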